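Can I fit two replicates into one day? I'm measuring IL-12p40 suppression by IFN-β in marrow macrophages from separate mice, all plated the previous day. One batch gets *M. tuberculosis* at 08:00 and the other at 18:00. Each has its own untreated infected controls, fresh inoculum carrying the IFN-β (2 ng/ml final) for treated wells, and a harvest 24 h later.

Drift between morning and evening inocula is handled by giving each batch its own controls.

A staggered day matters more when it stretches the gap between two treatments, because cells can be altered by the first while awaiting the second. IFN-β that arrives 8–12 h before these bacteria boosts p40 and TNF-α despite raising IL-10, probably by priming. An evening batch exposed since morning would thus contradict its suppressed partner.

That requires interferon to reach the cells first, and yours travels in the inoculum. The evening cells spend their extra ten hours without added cytokine, so both batches have a lead of zero. Book both sessions, expect suppression in each, and analyse their treated-to-control ratios together with your other replicates.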